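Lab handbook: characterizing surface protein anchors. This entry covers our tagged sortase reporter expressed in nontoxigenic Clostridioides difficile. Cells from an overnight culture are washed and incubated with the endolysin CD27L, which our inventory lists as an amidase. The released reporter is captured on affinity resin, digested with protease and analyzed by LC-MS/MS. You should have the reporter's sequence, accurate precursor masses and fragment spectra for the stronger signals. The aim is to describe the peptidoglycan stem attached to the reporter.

1. **List stems with and without L-Ala.** Positions 1 to 4 normally hold L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, occasionally replaced by Gly. Anchors from this preparation can begin at D-Glu, making amidase-based predictions 71.037 Da too heavy per stem. Include dimers trimmed on either or both stems.

2. **End the reporter peptide at the sorting-motif threonine.** Sortase attaches the stem there. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly.

3. **Search the likeliest additions first.** Expect mainly 372.164 Da, for positions 2–4 ending in D-Ala. Also extract 301.127 Da for positions 2–3, 358.149 Da for the Gly-ending form and 673.292 Da for a dimer of the first two.

4. **Establish the order from fragments.** This step matters most, because an untrimmed tripeptide also adds 372.164 Da. Loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala at a C terminus. An untrimmed tripeptide should instead lose 71.037 and 200.080 Da. Require several concordant ions that reporter residues cannot explain.

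5. **Verify the connections.** Composition alone does not reveal them. Threonine-containing y ions bearing only 172.085 Da identify mDAP as the attachment residue. If the dimer loses its sole alanine from a C terminus, that supports a 3→3 cross-link.

6. **Examine related species, including coeluting ones.** Alanine-free stems corroborate trimming. A signal about 18 Da heavier that easily sheds the excess may be a water adduct.

7. **Mark what is inferred.** Without fragments, draw the 372.164 Da stem with D-Glu first and D-Ala last, and label it provisional. Stereochemistry always comes from known wall chemistry.

8. **Leave the responsible enzyme open.** The evidence is limited to one overexpressed, tagged protein in one strain, and either CD27L or cellular hydrolases could remove L-Ala. To test this, digest purified, enzyme-free walls, keeping candidates that retain L-Ala and sugars.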